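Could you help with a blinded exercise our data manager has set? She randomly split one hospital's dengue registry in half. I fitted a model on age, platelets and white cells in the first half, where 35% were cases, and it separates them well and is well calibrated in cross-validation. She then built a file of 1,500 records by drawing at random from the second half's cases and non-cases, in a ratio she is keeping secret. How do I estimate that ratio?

Use expectation-maximisation. It becomes unreliable when cases or non-cases look different at a new site, and then you need confirmed local diagnoses. Your records were drawn randomly within each class from the same registry, so only the proportion has changed.

Start at π = 0.35. Multiply each record's original predicted odds by [π/(1 − π)]/(0.35/0.65), convert back to probabilities, and take their mean as the new π. Repeat until it settles. Report that as the case fraction, bootstrapping both the training data and her file for an interval.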